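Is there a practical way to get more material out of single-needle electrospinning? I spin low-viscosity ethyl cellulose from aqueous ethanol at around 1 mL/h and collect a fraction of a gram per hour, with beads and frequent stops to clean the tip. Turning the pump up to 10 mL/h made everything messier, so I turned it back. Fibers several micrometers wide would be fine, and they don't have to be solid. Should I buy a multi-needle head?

**Best answer:** Try 100–150 mL/h before buying anything. You turned back in a bad patch that this system can recover from. At much higher flow, the cone withdraws into the needle and the jet steadies. You might expect a puddle, but you can get porous, bead-free fibers that are more even than your current ones. The likely reason is that the tip has no time to dry, while ethanol escaping in flight precipitates the polymer.

Use 20% polymer in 8:2 ethanol/water by weight, spun downward from a 22 G needle at 15 kV over 20 cm. Work in a fume hood, ground the collector, and check that your pump handles the pressure. Collect for ten minutes each at 1, 10, 30, 60, 100, and 150 mL/h, however ugly the middle runs get. Vacuum-dry, weigh, and inspect by electron microscopy. Keep the fastest rate that reliably gives a steady jet and separate fibers without beads.

Expect around a hundredfold more material, but weaker mats. This rests on one formulation and rig, so repeat your best run.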